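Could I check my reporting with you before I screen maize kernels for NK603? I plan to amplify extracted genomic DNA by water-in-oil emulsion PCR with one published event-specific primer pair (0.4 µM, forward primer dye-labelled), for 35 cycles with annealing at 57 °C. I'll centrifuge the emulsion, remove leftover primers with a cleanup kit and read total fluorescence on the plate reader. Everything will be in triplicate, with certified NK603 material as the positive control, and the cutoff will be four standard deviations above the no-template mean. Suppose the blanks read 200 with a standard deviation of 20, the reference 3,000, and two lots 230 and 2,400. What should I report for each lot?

I'll put the numbers side by side first. The cutoff is 200 plus four times 20, or 280. The lower lot is just 1.5 standard deviations above the blank. The higher lot has a net signal of 2,200, about 80% of the reference's 2,800.

Could unrelated maize DNA produce that much? Total fluorescence counts any retained labelled product, and no-template blanks cannot reveal mispriming on genomic DNA. But a published event-specific pair targets the junction between insert and plant sequence, and an off-target product needs two suitable priming sites close together. It would have to yield nearly as much as the true target does in the reference. The lower lot also presumably contains a similar amount of maize DNA and adds only 30 units, about seventy times less. General maize background is therefore an unlikely explanation, although certified non-GM maize would make a useful formal negative.

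What about leftover primer? A 50 µL reaction would contain 20 pmol of label, probably far more than becomes product, so cleanup matters. Yet the blanks receive the same primer and cleanup, and they are low and tight. Carryover or primer dimers would have to rise more than tenfold in just one lot's replicates, which is implausible.

I also expect occupied droplets to approach their reagent limit by 35 cycles. Yield then depends on droplet size and recovery as well as target number, so the ratio to the reference cannot give a GM percentage without calibration.

I'd report the lot reading 2,400 as NK603 detected, and the lot reading 230 as NK603 not detected under these assay conditions, stating the cutoff of 280. The negative does not establish complete absence. If it must support a compliance claim, I'd add a maize reference-gene check for amplifiable DNA and a detection limit measured with low-level certified material.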